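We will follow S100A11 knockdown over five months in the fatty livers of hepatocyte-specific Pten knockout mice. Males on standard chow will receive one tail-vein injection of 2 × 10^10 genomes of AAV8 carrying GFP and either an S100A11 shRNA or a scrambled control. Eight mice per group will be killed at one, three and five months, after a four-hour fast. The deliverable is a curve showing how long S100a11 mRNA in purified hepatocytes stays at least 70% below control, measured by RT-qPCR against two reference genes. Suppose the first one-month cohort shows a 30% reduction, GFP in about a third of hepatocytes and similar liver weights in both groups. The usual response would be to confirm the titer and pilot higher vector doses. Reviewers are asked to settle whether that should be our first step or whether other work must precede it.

Your two numbers fit together, so I would start there. If a third of hepatocytes carry active vector and the rest express S100a11 normally, a 30% overall reduction implies about 90% knockdown in the green cells. GFP scoring may miss weakly transduced cells, so that is approximate, but it argues against redesigning the hairpin. Contaminating nonparenchymal cells or unstable reference genes could blunt the measured effect, yet there is no shortfall left for them to explain.

Next I wonder whether the vector never reached most hepatocytes or reached them and was lost. An AAV genome entering a Pten-null hepatocyte sits as an episome in a fatty cell with increased growth signaling, and it is diluted if that cell divides and lost if it dies. That could matter over five months. But falling from nearly complete coverage to a third within four weeks would take extensive turnover, more than I would expect from this slowly progressing disease on chow. Meanwhile, 2 × 10^10 genomes is well below the 10^11 or more typically used to cover an adult liver, so partial transduction is unsurprising without any loss.

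Could hepatocytes lacking S100A11 be dying or being outgrown? Then the scrambled group should have clearly more green cells, whereas I read your result as a third in both. Similar liver weights are weaker evidence, but also give no hint of it. Toxicity shared by both hairpins, through saturation of the microRNA machinery, is mainly a high-dose problem and is unlikely at this dose.

So nothing needs to precede the usual response, and I am fairly confident that delivery is the limit. At the implied potency you need roughly 80% of hepatocytes transduced to reach your threshold, and any later decline is what your curve is designed to measure. Confirm the titer and pilot higher doses, for example 1 × 10^11 and 3 × 10^11 genomes with matched scrambled controls, checking serum ALT because hairpin toxicity becomes a risk as the dose rises.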